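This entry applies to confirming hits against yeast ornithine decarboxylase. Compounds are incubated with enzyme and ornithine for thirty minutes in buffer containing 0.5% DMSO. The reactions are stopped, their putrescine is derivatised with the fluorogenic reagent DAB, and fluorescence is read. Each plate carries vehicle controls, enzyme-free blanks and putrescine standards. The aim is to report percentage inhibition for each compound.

1. Confirm the detection chemistry, because solvent limits belong to the readout. In assays using cucurbit[6]uril and DSMI, 0.5% DMSO displaces most of the dye and largely erases the signal. DAB reacts with putrescine and involves no such host, so keep the usual vehicle and add no extra dilution.

2. Match DMSO across samples, blanks and standards. The vehicle control then accounts for any modest solvent effect on the enzyme.

3. Inspect the standard curve. DAB detection is thought to tolerate nearly 3% DMSO. Evidence for that ceiling is limited, but you are well below it, and your standards show whether the response is adequate.

4. Subtract the blanks and convert fluorescence to putrescine, since reagents and substrate can contribute background. Use an incubation over which product accumulates linearly, so that the amount reflects the rate.

5. Report 100 × (1 − product with compound/product with vehicle). In this assay, a dimmer well means less product.

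6. Read each hit with a known amount of putrescine, because a compound that quenches fluorescence or hinders derivatisation can mimic an inhibitor.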